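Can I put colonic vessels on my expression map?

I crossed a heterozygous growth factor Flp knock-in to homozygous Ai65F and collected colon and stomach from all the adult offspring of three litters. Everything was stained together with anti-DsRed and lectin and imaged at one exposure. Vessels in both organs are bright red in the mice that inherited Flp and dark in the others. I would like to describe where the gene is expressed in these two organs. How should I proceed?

Yes, include them as Flp-dependent labeling and validate them as you would any other population.

Red vessels are a concern in this line because Ai65F can produce tdTomato without Flp in the gut, bladder and trachea. They count as probable background when reporter-only tissue from the same organ is missing or shows the same signal. Your Flp-negative littermates settle that question. They carry one reporter copy, just like their siblings, and their vessels are dark in both organs under identical conditions.

You can therefore continue with ordinary mapping.

1. Confirm which cells are red. Use confocal sections with endothelial and mural markers, since neighboring cells in a vessel wall are easily confused. Show both genotypes in the figure.

2. Test for current expression by in situ hybridization in each organ, scoring both red and unlabeled cells. Recombination is permanent, so the label alone does not tell you when the gene was active.

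3. Divide the number of cells with both label and transcript by all labeled cells to get predictive value. Divide the same number by all transcript-positive cells to get sensitivity. Keep colon and stomach separate, because a cross can perform well in one tissue and miss most expressing cells in another.

4. If the red vessels lack adult transcript, examine earlier stages. Developmental expression is a reasonable hypothesis here because the label requires the driver.

5. If many transcript-positive cells are dark, try a second reporter. Equally sparse labeling would point toward the driver. Avoid claiming absent expression wherever sensitivity is low or unmeasured.

For now, you can write: "Vessels in the colon and stomach were labeled in mice carrying Flp and unlabeled in reporter-only littermates." If you later extend the map to another organ, collect it from both genotypes again.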